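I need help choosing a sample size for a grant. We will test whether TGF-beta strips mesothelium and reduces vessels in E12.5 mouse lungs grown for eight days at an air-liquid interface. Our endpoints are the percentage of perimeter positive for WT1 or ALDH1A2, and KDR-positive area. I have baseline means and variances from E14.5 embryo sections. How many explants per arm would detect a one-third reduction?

Those baselines cannot support the calculation. All three markers can lose their normal patterns during a week of culture without any TGF-beta. Your controls may have no measurable mesothelial outline on any face, and more explants would not repair that endpoint.

First, run independent day-eight controls, staining E14.5 sections alongside to verify the antibodies. This pilot matters because the evidence is sparse and gives no size for the changes.

Next, choose endpoints that label the right structures reproducibly and pass blinded scoring of controls. Try EMCN in place of KDR. ACTA2, TAGLN and POSTN are also good candidates if smooth muscle or matrix interests you.

Unless the pilot validates WT1 or ALDH1A2, declare mesothelium not assessable and remove the stripping claim. To pursue it, budget for validating a lineage label or a shorter culture.

Finally, take the standard deviation s from the validated explant endpoint. For a difference d, 80% power and two-sided 5% significance, you need roughly 16s²/d² independent explants per arm.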